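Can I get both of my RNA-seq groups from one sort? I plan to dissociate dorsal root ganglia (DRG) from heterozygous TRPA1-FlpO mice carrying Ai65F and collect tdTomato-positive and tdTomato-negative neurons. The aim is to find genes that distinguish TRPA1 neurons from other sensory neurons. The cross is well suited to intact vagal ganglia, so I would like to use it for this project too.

A straight red-versus-dark comparison would put most of your TRPA1-responsive neurons in the "negative" tube. In dissociated DRG cultures from this cross, only around a seventh of the neurons that respond to the agonist allyl isothiocyanate (AITC) are labeled. Good coverage in intact vagal ganglia doesn't carry over. Culture is unlikely to be creating the extra responders, since they are similarly common in intact DRG.

Your red fraction is still useful, as the large majority of those cells respond.

Before sequencing, test red and dark neurons for Trpa1 transcripts or responses to 100 µM AITC, in intact ganglia if you can. Calculate labeled positives divided by all labeled cells, then labeled positives divided by all positives. Your design needs both to be high.

If the second is low, another reporter can show whether Ai65F is responsible, though FLTG also labels DRG sparsely with this driver. Insufficient Flp is only a possible explanation, and a homozygous driver is an unproven remedy that would need the same validation.

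With your present mice, sequence single cells and define the groups by Trpa1 transcripts.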